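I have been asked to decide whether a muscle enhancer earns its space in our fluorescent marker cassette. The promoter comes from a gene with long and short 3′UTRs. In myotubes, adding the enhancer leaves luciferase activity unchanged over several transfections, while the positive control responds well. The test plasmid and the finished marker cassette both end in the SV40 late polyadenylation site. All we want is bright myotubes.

Could I be missing an effect on cleavage? That happens when the real transcript relies on a weak proximal polyadenylation site and the reporter substitutes SV40, which processes almost everything anyway. But our real transcript will use SV40 too, so the assay already matches the intended use. Any help the enhancer gives a weak site would be irrelevant to this cassette. I will use the ordinary ratio of normalized activity with and without the enhancer. Since that shows no benefit, I will leave the fragment out.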